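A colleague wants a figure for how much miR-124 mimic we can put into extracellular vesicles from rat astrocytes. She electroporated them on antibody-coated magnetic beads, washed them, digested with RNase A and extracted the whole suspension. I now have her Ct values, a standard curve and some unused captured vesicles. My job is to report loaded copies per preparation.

A quick conversion to copies would overstate loading by counting mimic stuck to the beads, some of which outlasts washing and digestion. That same background would flatten any pulsed-to-unpulsed comparison.

I need a repeat in which the beads first spend 5 minutes at room temperature in 25 µg/mL poly(A) carrier RNA. Only then does mimic go in, at 10 ng/µL, with carrier still present. Provided the buffer does not arc, I will try 3 kV/cm alongside 0 and 1, because the customary field may load less.

Each sample then gets 5 mM EDTA for 45 minutes on ice, followed by a single wash and a 20-minute digestion, both with 200 µg/mL RNase A. Further washes would just cost vesicles.

I will report reference-normalised copies beside the identically blocked unpulsed value, along with their ratio. Since this recipe is not established for astrocytes, I must verify that carrier reduces the unpulsed signal. Before calling anything encapsulated, I also want to see it disappear with detergent plus nuclease.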